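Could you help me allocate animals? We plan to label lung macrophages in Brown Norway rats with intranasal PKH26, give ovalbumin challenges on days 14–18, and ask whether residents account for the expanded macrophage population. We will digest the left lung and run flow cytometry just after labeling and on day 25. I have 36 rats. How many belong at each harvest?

Before dividing them, notice that you provoke a response and then wait a week after the last stimulus to look. Turnover and repair can remove an effect in that time, and replication cannot bring it back. Neuroscientists meet this after destroying serotonin fibers locally in rat cortex: levels can be normal three months later, probably through regrowth, so a successful lesion appears to have failed.

Your vanishing effect could be dye in the wrong cells. In mice given house dust mite, dendritic cells can carry PKH26 temporarily during challenge while monocytes and granulocytes remain negative. For rats this is only a suspicion, but your schedule could overstate specificity and lead you to equate dye with residency.

I would assign six rats to baseline, fourteen to the endpoint, and eight each to days 15 and 18, moving those two harvests if macrophage turnover peaks elsewhere. Each set of eight should contain four labeled challenged rats, three labeled saline controls and one challenged rat without dye. Check the endpoint numbers against your own variance. Gate dendritic cells with markers validated in rats, and record their labeled counts and fractions. Measure interstitial macrophage labeling at baseline too, without treating it as failure. If dendritic cells acquire dye, test whether your conclusion holds after excluding them more strictly.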